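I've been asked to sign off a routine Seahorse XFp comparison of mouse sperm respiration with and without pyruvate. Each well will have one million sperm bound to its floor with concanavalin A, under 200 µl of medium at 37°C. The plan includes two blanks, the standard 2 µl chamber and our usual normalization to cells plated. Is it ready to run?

A million cells and such a small chamber make me stop for a moment. Reading a sliver of a vessel can mean missing nearly everything in it, provided that the contents are spread through the liquid. Free-swimming sperm at this load would put only 10,000 under the probe. To measure those, I'd use about eight million, rely on mixing to restore oxygen, and normalize to the number in 2 µl from a final count.

These sperm, though, will be bound to the floor, which is where the chamber forms. The medium displaced as the probe descends won't carry them away, so the ratio of chamber volume to well volume doesn't describe the share measured. One million is an appropriate load for attached sperm. I'll approve the plan with its loading and normalization unchanged.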